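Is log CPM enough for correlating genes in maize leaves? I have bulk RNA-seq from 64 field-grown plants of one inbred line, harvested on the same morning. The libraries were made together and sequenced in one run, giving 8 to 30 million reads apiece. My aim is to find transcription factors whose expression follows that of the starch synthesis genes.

**Best answer:** Only if it passes a per-gene test. CPM presumes that doubling the library doubles every count. Many genes behave otherwise, even within one batch, and their leftover trends can fake or hide co-expression, though single-batch errors may be smaller. PCA won't settle it.

Take the log of each plant's filtered raw total, L, and run Spearman against every gene's log CPM. Around 95% of coefficients belong within ±2/√n, your ±0.25. If either tail is clearly overfull, fit `lm(gene ~ L)` for each gene and correlate the residuals. Any real biology following L goes too.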